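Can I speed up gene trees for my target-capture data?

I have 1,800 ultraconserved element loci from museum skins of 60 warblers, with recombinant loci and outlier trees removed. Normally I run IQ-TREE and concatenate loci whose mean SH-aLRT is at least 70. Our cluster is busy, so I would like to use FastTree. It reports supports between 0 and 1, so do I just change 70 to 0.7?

Best answer: FastTree's SH-like supports tend to run much higher than SH-aLRT, even after rescaling. At 0.7, you could keep almost everything where IQ-TREE would drop around half.

Get your speed from `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, running one locus per core, and keep your threshold.

Failing that, put about 50 representative loci through both programs and pick the FastTree cutoff that best reproduces IQ-TREE's choices. Check it on additional loci, because this calibration is untested and the gap may differ in birds.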